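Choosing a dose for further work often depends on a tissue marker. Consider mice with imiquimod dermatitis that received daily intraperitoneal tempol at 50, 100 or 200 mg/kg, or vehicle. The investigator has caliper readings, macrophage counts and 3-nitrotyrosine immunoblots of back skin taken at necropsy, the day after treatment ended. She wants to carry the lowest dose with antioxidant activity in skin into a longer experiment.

These blots cannot identify that dose. At 200 mg/kg, tempol lowers skin 3-nitrotyrosine within 30 minutes, but the signal returns to diseased levels by 24 hours, even when pathology improves. Ranking doses on next-day tissue could therefore reject an active one.

Repeat the dose series with skin collected 30 minutes after the last injection. Include healthy mice and diseased vehicle controls, match the time since cream application, and stagger injections to keep the interval constant. Snap-freeze the skin at once, homogenize it in 2% SDS buffer with protease inhibitors, and blot about 50 µg of protein. Divide each whole-lane signal by GAPDH, since nitration affects many proteins. After confirming that disease raises this ratio, look for the lowest dose that reduces it relative to vehicle, and weigh that alongside the pathology.

The evidence for this interval is limited, and the peak and duration of suppression are unknown. Before rejecting a lower dose, pilot it at an early time, an intermediate time and just before the next injection.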